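A fish biologist would naturally assume that a wipe gives back the proteins it soaks up. Yet salmon mucus collected on medical wipes reads low for the immune protein C5, probably because the fibres bind it.

RNA biologists likewise expect nitrocellulose to catch protein-linked RNA and pass the rest. Some membranes also keep free RNA, for unknown reasons, inflating the signal. Both materials withhold something they should merely pass on.

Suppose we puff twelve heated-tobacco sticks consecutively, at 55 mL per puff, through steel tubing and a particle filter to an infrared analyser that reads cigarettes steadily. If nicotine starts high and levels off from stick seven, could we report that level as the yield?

Here too, the sample touches supposedly inert material, and whatever stays there goes missing downstream. As with the mucus, we measure what gets through, so the plateau could understate yield. Unlike a fresh wipe, however, this path changes with use. Nicotine can read lower and later with successive sticks, probably because accumulating condensate absorbs it. Steady cigarette readings do not exclude this. Trust the earliest sticks instead of discarding them as conditioning.

1. Begin with clean, short lines and a fresh filter.
2. Plot each stick's yield and nicotine's delay behind acetaldehyde.
3. Average from stick one, stopping before delay grows or yield falls, provisionally after three or four.
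4. Clean, and confirm that signal and timing recover before measuring more.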